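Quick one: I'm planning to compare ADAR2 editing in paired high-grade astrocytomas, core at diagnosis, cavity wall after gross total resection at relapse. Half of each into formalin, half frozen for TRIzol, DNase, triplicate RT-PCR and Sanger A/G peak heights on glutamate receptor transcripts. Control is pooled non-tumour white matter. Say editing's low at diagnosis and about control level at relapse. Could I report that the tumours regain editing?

The cavity wall is what worries me. After gross total resection, it is often mostly reactive brain with scattered tumour cells, whereas your diagnostic core is tumour-rich. Sanger peaks average all the transcripts, and neurons express abundant, almost fully edited GluA2 Q/R RNA, so even modest brain admixture could bring the reading to control level while the tumour stays under-edited. Triplicates would simply reproduce that.

So no, you couldn't report regained editing. Have a neuropathologist score the formalin halves, and check tumour content in the frozen tissue using a mutation known from diagnosis. Then measure editing in microdissected tumour, or sample the recurrent mass itself and compare core with core.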